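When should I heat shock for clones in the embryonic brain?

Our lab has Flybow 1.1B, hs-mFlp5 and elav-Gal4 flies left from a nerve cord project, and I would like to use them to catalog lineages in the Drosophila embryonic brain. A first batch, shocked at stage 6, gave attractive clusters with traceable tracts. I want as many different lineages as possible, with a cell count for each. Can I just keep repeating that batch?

Compare an early and a late cohort before committing. In the nerve cord, this system appears to recombine in neuroblasts after they leave the neuroectoderm, often after their first division. An early shock consequently undersamples those that delaminate late. That explanation is inferred from clone patterns, and you need to test whether the brain has the same bias.

1. Make one-hour egg collections at 25°C and assign them to two cohorts, each of which gets one shock.
2. Heat the first at stages 5–8, about 2.5–3.5 hours after laying, and the second at stage 11, about 6–7 hours after laying. These are nerve cord windows, so treat them as starting points.
3. Try 28 minutes in a 37°C bath on sealed agar plates. Adjust the duration until neighboring clones can be told apart.
4. Transfer to 14.5°C to limit further switching. Leave the first cohort for 16–18 hours and the second for 20 hours.
5. Brighten the fluorescence at 25°C, allowing 5.5 hours for the first cohort and 2 hours for the second.
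6. Image live at stages 16–17, with the default GFP as your anatomical background.
7. Tabulate clone types by cohort, identifying them by cluster position and tract.

That table decides your design. If some lineages turn up mainly after the late shock, keep both cohorts. If the late shock adds only smaller pieces of familiar lineages, the early one may suffice. For a lineage that is scarce in both, move the shock toward its delamination time before screening more embryos. Describe early lineages from the early cohort, since they will have made several progeny by stage 11.

Report your cell counts as minimums, because cells born before the switch will lack the clone's color. Compare with dye-labeled lineages where available, and label single neuroectodermal cells with DiI wherever you need a complete count.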